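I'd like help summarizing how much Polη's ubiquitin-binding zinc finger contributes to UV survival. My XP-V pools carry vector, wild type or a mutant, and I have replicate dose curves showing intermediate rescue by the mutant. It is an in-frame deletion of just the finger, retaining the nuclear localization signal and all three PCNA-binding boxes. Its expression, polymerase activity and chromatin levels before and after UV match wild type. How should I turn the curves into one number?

Your three pools are enough for the standard calculation. This comparison can mislead when the finger carries a point mutation, because a protein with an altered finger can accumulate poorly on chromatin and rescue worse than one without the domain. Your mutant has no finger left to cause that trouble, and it is active and reaches chromatin normally. You do not need another construct.

Normalize each curve to its own unirradiated control, fit it, and read off the dose at which 37% of cells survive. Check that this dose falls within the range you tested. For each independent experiment, use those doses to compute (wild type − deletion)/(wild type − vector). Zero means that rescue is intact, and one means that all of it is lost. Give the mean with a confidence interval across experiments, and show the curves beside it.

Describe the number as the fraction of rescue lost when the finger is removed from otherwise intact Polη, in these cells and under your assay conditions.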